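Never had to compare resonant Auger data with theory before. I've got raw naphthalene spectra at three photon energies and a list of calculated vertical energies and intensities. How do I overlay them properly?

Put everything on a binding energy scale. Subtract kinetic energy from photon energy, remove a simple background, and normalise to flux, pressure and acquisition time.

Naphthalene's 8.14 eV origin can become unidentifiable on resonance as vibrational intensities change. Compare all three spectra with a calibrated direct spectrum (published is fine), and match the peak of whichever isolated band changes shape least. If none is stable, use calibrant gas or off-resonance data with identical analyser settings.

Check that the calculated energies are final cation energies relative to the neutral ground state. Broaden the sticks with Gaussians, starting around 0.5 eV FWHM, or nearer 1 eV for spectator bands. Align the theory to that stable band, use that shift for all three spectra, and report it. Stack the comparisons with the sticks underneath, matching each to the core excited state being pumped.

Most calculations omit direct photoemission, so subtract an off-resonance spectrum if you have one (an approximation that neglects interference). Compare band areas and trends, since vertical calculations won't reproduce vibrational shapes.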